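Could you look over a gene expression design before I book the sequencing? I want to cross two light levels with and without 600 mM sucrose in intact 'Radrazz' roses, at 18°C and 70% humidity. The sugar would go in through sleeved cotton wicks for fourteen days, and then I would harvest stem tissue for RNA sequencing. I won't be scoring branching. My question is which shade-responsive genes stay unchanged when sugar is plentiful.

Change the feeding route before you book. In this cultivar and climate, sugar solutions of 300 mM or more crystallize along cotton wicks as evaporation concentrates them, even when the wicks are protected. That applies whether you measure buds or transcripts. How much the crystals reduce supply, if at all, is unsettled, but your question rests on genes that fail to respond, and a shortfall of sugar could give the same pattern.

Feed through the rachis, the central stalk of the compound leaf, as follows.

1. Support a 1.5 mL reservoir beside the leaf at the node you will harvest.

2. Remove every leaflet except the two closest to the stem, and put the cut rachis tip into the solution immediately.

3. Top up often enough to keep the tip submerged. After the first week, cut off another 0.5 cm and immerse it again.

4. At each light level, give mannitol by the same route, so that the controls share the wound and the lost leaf area. A 300 mM solution is workable, though you should state that it does not match 600 mM sucrose osmotically.

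5. Set aside plants at each light level to confirm delivery. Give them the same solution with about 3% of its sucrose as ¹³C-sucrose, and give others water through the rachis. Compare stem enrichment between these groups on days four and eight. If you later want to claim import into buds, you will need bud samples too.

6. Interpret unchanged expression only where the labeled stems are enriched over the water controls. Enrichment shows that the supplied carbon arrived, which does not oblige any gene to respond.

Sucrose at 600 mM does reach the stem through the rachis, although it has not been shown to arrive in larger amounts than by wick. Use the rachis for all four groups, and send the RNA for sequencing once delivery is confirmed.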